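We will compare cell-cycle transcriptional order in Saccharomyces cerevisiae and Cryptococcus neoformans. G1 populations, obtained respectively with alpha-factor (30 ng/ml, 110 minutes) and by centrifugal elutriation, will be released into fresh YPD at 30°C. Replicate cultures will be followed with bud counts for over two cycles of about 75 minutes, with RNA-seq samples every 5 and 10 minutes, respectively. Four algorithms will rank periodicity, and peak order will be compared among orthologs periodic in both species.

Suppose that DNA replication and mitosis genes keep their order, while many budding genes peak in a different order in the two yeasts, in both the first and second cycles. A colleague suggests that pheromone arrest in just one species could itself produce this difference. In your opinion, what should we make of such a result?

I first ask what alpha-factor does besides holding cells in G1. It induces mating genes, polarises growth into a projection and remodels the wall, all using machinery shared with budding. Cells also keep growing during the 110 minutes, which shortens the following G1. The colleague therefore has a real mechanism that could disturb budding genes while sparing replication and mitosis.

But how long would it last? Once pheromone is washed away, signalling subsides and most induced transcripts decay within minutes to tens of minutes. Second-cycle peaks come roughly 75 to 150 minutes after release, when cells are building new buds after a division. Residual size effects could compress the spacing between peaks, but are unlikely to reproduce the same reordering of many genes. Enough pheromone carryover to sustain the mating response should also show up as delayed or incomplete budding.

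Elutriation has its own side effects, since it selects small cells and exposes them to centrifugation and possibly temperature or nutrient shifts. Fresh YPD likewise provokes a growth response in both species. Again, I would expect an early transient that does not recur a cycle later.

Sampling matters for close calls. Ten minutes is about 13% of a cycle, so I would not trust swaps between genes peaking only a few minutes apart. Larger shifts are resolvable, and the preserved replication and mitosis order shows that the comparison can recover shared timing.

I would read the result as a real species difference: the order of replication and mitosis transcription is conserved, while that of budding genes has diverged among the orthologs periodic in both. Its persistence in the second cycle makes pheromone arrest an unlikely explanation. I would align the time courses by cell-cycle phase and emphasise shifts exceeding a sampling interval in both cycles.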